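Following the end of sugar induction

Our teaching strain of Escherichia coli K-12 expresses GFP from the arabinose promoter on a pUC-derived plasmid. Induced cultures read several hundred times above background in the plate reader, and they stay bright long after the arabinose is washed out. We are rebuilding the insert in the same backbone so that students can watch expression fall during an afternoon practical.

Fluorescence reflects the balance between making and removing protein, so the amount of degradation a reporter can tolerate depends on its supply. With one chromosomal copy, even the intermediate ssrA degradation tag AAV can erase the signal, and the slower ASV is the place to start. This reporter is bright GFP on a high-copy plasmid, so the usual choice of AAV is appropriate.

1. Add AAV to the C terminus of GFP. Published half-lives come largely from this kind of construct.
2. Grow the untagged version and nonfluorescent cells alongside it to establish full signal and background.
3. Stop translation with chloramphenicol and spectinomycin, after confirming that the strain is sensitive. This separates decay from new synthesis.
4. Read every ten minutes for three hours, subtract background and divide by optical density. The time at which the tagged-to-untagged ratio halves tells you whether the response fits the practical.
5. Rehearse the arabinose washout at the growth phase the class will use. Tag performance differs between laboratories, so confirm that the signal follows this known shutoff.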